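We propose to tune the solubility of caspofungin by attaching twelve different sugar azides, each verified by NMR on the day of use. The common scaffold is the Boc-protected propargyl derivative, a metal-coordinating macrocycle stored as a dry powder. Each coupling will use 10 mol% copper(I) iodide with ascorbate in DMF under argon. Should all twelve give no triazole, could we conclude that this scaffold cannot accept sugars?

Review: Degraded azides would be the obvious objection, but the same-day NMR answers it. My concern is that every reaction contains the same metal-binding component in excess over a metal catalyst. If such a component withdraws the catalyst, a whole series fails together, whatever is being varied. The scaffold's hydroxyl and amide groups could do that to copper here. Twelve blanks might then be one fault repeated twelve times, and a workable library would be abandoned.

The conclusion would not follow. Masking caspofungin's amines does not assure ligand-free coupling, which can yield nothing, probably because copper is sequestered elsewhere on the molecule. Findings vary among laboratories and may depend on the azide, so the applicants should first compare one sugar with and without a ligand.

Their default should include 2,2′-bipyridine. With 8 mM scaffold and two equivalents of azide, they could begin with 0.2 equivalents each of premixed copper iodide and bipyridine and 0.4 of ascorbate, although these amounts are unoptimized. LC-MS at two hours should decide whether to warm to 60°C, before the other eleven are set up.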